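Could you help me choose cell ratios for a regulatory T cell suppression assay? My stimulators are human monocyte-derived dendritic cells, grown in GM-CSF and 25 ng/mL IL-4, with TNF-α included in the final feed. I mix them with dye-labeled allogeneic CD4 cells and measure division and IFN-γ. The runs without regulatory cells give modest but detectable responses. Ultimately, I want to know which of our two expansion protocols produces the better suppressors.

Fix the stimulators before choosing ratios. IL-4 during TNF-α maturation weakens T cell stimulation and can roughly halve IFN-γ, leaving less response to suppress. Pellet all the immature dendritic cells and give them two or three large washes in cytokine-free RPMI, since even traces impair maturation. Culture them for 48 hours in fresh RPMI containing 10% serum, with GM-CSF (1000 U/mL) and TNF-α (20 ng/mL) as the only cytokines. Supporting evidence is limited, so compare against the same donor's cells kept in IL-4, then titrate your regulatory cells.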